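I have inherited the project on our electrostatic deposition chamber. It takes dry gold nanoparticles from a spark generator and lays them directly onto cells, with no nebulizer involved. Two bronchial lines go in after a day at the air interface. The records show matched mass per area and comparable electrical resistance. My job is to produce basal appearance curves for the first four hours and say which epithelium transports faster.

The particles arrive dry, but they land in whatever fluid each line has accumulated overnight. Those films could differ severalfold in thickness, and I am adding no droplets to narrow the ratio. A thicker film means a lower concentration and a longer journey, so my curves alone cannot rank the cells.

I need around ten additional inserts per line, untouched by resistance measurements. When exposure begins, I will collect their fluid unrinsed and calculate thickness in µm as 10 × µL / cm². Films under about 10 µm need confocal imaging or a stated upper limit. Ten times the dose in ng/cm², divided by that thickness, estimates the starting concentration in µg/mL.

I will also add a next-day harvest. At every harvest, two apical rinses go into one tube, the cells into another and basal medium into a third, and I will check the total against deposition in empty wells.

Gold that lingers in the thicker film but eventually crosses would make me suspicious. Causation is not established and there is no validated correction, so I would vary the thickness, confirm barrier integrity and watch whether the delay follows.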